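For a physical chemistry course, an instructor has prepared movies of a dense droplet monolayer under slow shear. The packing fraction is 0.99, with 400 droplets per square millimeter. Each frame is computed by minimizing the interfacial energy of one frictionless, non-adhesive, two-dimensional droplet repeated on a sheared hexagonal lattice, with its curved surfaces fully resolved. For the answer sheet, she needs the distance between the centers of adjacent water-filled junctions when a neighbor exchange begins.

A hasty answer of zero would confuse the flat contact length with the distance between junction centers. Doubling the classical distance would also be wrong here. That allowance suits real, confined, polydisperse emulsions, where contacts can collapse with about one junction width still flat, even without adhesion, and the threshold needs testing against images and yielding. These frames show identical, ordered droplets at equilibrium, so contacts shrink smoothly until junctions touch, and the classical derivation applies.

Each junction is bounded by three mutually tangent arcs of radius r. Subtracting three 60-degree sectors from the triangle joining their centers leaves an area of (√3 − π/2)r².

There are two junctions per droplet. For packing fraction φ and number density ρ, the water area per droplet is therefore

(1−φ)/ρ = (2√3 − π)r².

A junction's tips lie r/√3 from its center, so two junctions touch at

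ℓ = 2r/√3 ≈ 2.0√((1−φ)/ρ).

Her values give 2.0√(0.01/400) millimeters. The answer sheet should read about 10 micrometers, with no further calibration needed.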